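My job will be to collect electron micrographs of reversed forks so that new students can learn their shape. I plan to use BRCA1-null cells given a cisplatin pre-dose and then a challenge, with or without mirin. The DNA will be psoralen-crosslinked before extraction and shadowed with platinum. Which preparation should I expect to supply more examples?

The obvious worry is junctions sliding apart during extraction, but the crosslinks will restrain them.

What gives me pause is comparing samples with and without an inhibitor whose target serves competing pathways. Any difference could come through either, and it is easy to credit the wrong one. Mirin stops MRE11 from digesting reversed arms, but in pre-dosed cells it also reduces gaps behind forks and may push repriming forks to reverse. If I were estimating degradation, I would need fiber measurements and mirin-free counts in BRCA1-proficient cells.

That mistake requires a claim about why the forks are there, though, and I only want pictures of their shape. A rescued junction and a redirected one will teach equally well. I expect more examples with mirin, so I'll prepare the samples as planned and image those grids first.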